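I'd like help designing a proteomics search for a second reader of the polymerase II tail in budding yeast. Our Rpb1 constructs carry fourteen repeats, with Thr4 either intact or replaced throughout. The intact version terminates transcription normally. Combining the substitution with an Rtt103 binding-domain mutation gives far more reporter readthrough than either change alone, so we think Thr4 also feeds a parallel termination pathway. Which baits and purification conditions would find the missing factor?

First rebuild the double mutant with the native repeat number, about twenty-six, because your evidence for a missing factor depends on it. Fourteen repeats is itself a mutation, and it can make lesions in one pathway synergize strongly. Normal termination in your control cannot exclude this, nor could matching Thr4 single mutants at both lengths.

Integrate a fully substituted array at RPB1 and measure wild type, both singles and the double at each length. If native length gives epistasis, investigate length buffering instead. If synergy persists, choosing baits becomes worthwhile, although partial-function alleles could still explain it.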